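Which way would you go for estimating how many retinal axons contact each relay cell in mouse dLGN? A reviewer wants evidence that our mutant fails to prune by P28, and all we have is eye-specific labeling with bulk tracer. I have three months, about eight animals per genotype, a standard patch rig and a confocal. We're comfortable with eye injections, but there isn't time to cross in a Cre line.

I'd patch relay cells and measure the fiber fraction with optic tract stimulation. It's the standard assay for retinogeniculate pruning, needs no Cre line, and fits your time and numbers.

At P27–P32, cut 250–300 µm parasagittal slices tilted to preserve the tract, practicing on spare wild types because you'll get only one or two good slices each. A straight cut can sever axons and make cells look more pruned than they are. Start from a standard retinogeniculate slicing protocol, settle on the tilt giving the largest maximal currents, and keep it for both genotypes.

Use a cesium internal with QX-314, block GABA-A receptors, and record at −70 and +40 mV. Raise the stimulus gradually from failures to the first all-or-none response, then to the maximum, leaving 30–40 seconds between trials.

Divide the single-fiber current by the maximal current. A lower fraction in mutants suggests more inputs, although its inverse is only a rough count because input strengths are so uneven. Report both amplitudes too, to help separate failed pruning from failed strengthening. Aim for three or four cells per mouse, work blind, and account for animal in the statistics.

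If the reviewer wants anatomy, inject one eye with a mixture of Cre-independent AAV2s expressing different fluorophores, allow three weeks, and count terminal colors along filled cells. I'd keep that as supporting evidence, since confocal appositions needn't be functional synapses.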